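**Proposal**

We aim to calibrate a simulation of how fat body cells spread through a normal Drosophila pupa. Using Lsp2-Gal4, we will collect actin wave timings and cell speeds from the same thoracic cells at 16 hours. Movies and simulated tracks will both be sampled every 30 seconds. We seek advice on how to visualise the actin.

**Review**

Apparent speed depends on sampling rate, but your movies and simulation use the same interval. My concern is that seeing the mechanism requires adding something to it, and such additions can change its rate. When bacterial metal export is followed by flooding cells with unlabelled metal, too large a dose can slow tracer loss, possibly through inhibition or internal dilution.

Your addition will be the actin reporter. If it impedes contraction, the model will inherit low speeds and underpredict spreading, while fitting your movies perfectly.

Use LifeAct-GFP, which has no significant effect on speed with this driver and tissue. Utrophin-GFP slows the cells and stabilises their meshwork. GMA-GFP shifts speed without visible abnormalities, so do not accept it on image quality or earlier fat body work. Budget for nuclear mCherry tracking with and without LifeAct-GFP, about 20 pupae each, to estimate any remaining bias. Also confirm roughly two rear-peaking waves per cell in a 20-minute confocal movie before fitting the model.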